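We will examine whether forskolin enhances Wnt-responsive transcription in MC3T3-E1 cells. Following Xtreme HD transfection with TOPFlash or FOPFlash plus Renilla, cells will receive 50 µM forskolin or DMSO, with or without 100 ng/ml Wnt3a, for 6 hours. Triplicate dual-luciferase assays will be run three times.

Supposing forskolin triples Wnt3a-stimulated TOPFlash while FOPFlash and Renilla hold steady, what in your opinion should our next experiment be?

Your next experiment should test whether the enhancement requires PKA. Repeat the same design with and without a PKA inhibitor, preferably co-transfected PKI, since H-89 inhibits several other kinases. Add an arm in which the PKA-selective activator 6-Bnz-cAMP replaces forskolin, and confirm inhibition with a CRE reporter in parallel wells.

The result you describe would support the conclusion that forskolin enhances Wnt-responsive transcription. Although 50 µM is a high dose, a general effect on luciferase, transcription or cell health should also move FOPFlash or Renilla. FOPFlash is especially informative because it encodes the same enzyme and differs essentially in its TCF sites. With both steady, a general reporter artefact is a poor explanation for a threefold rise.

What remains open is the route. Forskolin activates adenylyl cyclase, and cAMP can act through Epac as well as PKA. PKA is the leading candidate because it can phosphorylate β-catenin at Ser675 and promote its transcriptional activity.

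If PKI removes the extra activity while largely sparing the response to Wnt3a alone, and 6-Bnz-cAMP reproduces the enhancement, you can attribute it to PKA and move on to measuring pSer675 and total β-catenin. If the enhancement survives effective PKA inhibition, turn to PKA-independent routes, beginning with Epac.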